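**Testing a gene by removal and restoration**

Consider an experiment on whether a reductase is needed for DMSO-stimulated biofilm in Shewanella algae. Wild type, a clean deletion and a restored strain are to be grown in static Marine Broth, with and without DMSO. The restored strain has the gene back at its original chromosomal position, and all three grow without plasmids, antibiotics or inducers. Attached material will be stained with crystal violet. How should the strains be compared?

Whole-well totals mislead in static Shewanella algae cultures when an empty vector raises baseline biofilm enough to hide a roughly twofold DMSO response. Here the gene is restored on the chromosome, so neither a plasmid nor its additives are present to raise the background or weaken the response. The ordinary measurement is appropriate.

Dissolve the stain in 30% (v/v) acetic acid and read OD590. For each strain, divide the blank-corrected mean with DMSO by the mean without it. Assign the response to the reductase if deletion removes the increase and restoration brings it back.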